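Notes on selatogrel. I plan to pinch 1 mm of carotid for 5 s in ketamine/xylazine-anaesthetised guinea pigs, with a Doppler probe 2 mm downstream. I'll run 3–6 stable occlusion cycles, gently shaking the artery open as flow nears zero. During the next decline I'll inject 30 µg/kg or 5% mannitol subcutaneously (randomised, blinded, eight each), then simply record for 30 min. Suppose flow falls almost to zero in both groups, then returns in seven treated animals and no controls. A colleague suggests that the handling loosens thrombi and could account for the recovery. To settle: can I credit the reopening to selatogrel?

Cyclic flow models were developed in injured, narrowed dog coronary arteries. They rely on a platelet-rich plug that forms repeatedly, can be dislodged mechanically, and tends to stay put when left alone. A pinched guinea pig carotid is smaller and has no imposed stenosis, so these properties need checking. Guinea pig platelets use ADP and P2Y12 to sustain aggregation, the stable preliminary cycles demonstrate repeatable thrombosis, and the vehicle group tests whether an undisturbed plug persists.

Shaking certainly loosens thrombi, since that is its purpose. However, it ends before the injection, and the thrombus under test grows after the last shake. Any lingering effect on the wall or residual plug is shared by both groups through randomisation and blinding. To explain the result, handling would have to reopen nearly every treated artery while reopening none of the identically handled controls. Seven of eight against none of eight gives a two-sided Fisher probability of about 0.001, so a chance imbalance is a poor explanation.

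A second possibility is that the Doppler signal recovers through relief of spasm or a rise in blood pressure. Either would have to be large and confined to treated animals. A gradual, repeating decline that is cleared by shaking is characteristic of a platelet plug, and a modest haemodynamic change is unlikely to restore flow from almost zero. Because flow first falls nearly to zero in both groups, the drug has also done more than prevent an obstruction from forming.

The reopening can therefore be credited to selatogrel. The likeliest mechanism is that P2Y12 blockade destabilises a fresh aggregate that needs continuing ADP signalling to hold together. The claim should be restoration of flow through freshly formed platelet thrombi, since the probe cannot distinguish gradual dispersal from fragmentation, and older, fibrin-rich clots have not been tested.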